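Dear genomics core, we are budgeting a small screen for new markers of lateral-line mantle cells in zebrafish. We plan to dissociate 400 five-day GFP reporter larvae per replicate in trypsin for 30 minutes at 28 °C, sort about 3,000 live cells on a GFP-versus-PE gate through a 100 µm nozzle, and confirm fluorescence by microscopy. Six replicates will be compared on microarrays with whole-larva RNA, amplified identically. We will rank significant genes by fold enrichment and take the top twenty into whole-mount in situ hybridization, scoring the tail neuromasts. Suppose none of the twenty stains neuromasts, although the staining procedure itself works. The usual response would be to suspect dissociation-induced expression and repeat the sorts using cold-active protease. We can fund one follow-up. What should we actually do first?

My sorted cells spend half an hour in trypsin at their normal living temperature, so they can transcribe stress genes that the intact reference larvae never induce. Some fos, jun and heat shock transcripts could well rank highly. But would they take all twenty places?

Blank tails cannot tell me, because a gene expressed only in the trunk would score exactly as a stress gene does. Every organ went into my suspension, and the ranking rewards anything more concentrated in the tube than in the larva. My microscope confirms that cells are green without showing where they lived, and six replicates would faithfully repeat a consistent sorting error. I therefore have no assurance that the leading genes belong to mantle cells.

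Logic takes me no further than that doubt. It takes experimental results, so far only a few, to suggest that pancreatic enzyme transcripts can fill the top of such a list despite a GFP-versus-PE gate, and that the data can still be useful, with real markers around the hundredth place or beyond. This is a risk in larvae with differentiated digestive organs, though not a certainty, and colder digestion would not be expected to remove it.

My first step is to annotate the existing leaders by organ, watching for elastase, trypsin and chymotrypsinogen, and to look at the viscera of the larvae already stained. I would strike out any such block and find where known mantle-restricted genes rank. Then I would spend the follow-up on about twenty fresh probes drawn from down to that depth, scored in intact larvae.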